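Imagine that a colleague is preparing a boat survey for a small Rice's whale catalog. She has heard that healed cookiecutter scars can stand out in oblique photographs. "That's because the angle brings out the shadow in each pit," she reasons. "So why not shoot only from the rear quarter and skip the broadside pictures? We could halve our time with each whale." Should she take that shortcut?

She is right that those scars can stand out obliquely and help with matching. But shading is only one possible explanation. The helpful frames might simply be nearer, better lit or show more of the whale. In that case, she would gain nothing from the angle and lose her broadside pictures. And on either explanation she would foreshorten every fin, which matters for any whale recognized by outline alone.

So how does she find out whether the angle is worth pursuing? She starts with photographs that nobody has screened. She picks pairs showing the same scar during the same surfacing, one broadside and one oblique, alike in distance and focus. She shuffles them and asks two examiners, who haven't heard her idea, to score how readable each scar is.

If the oblique frames score higher, she has grounds to seek them as well. If it's a tie, she just keeps those she happens to get. If they score lower, she favors broadside and lets oblique frames fill the gaps.

Notice that she needn't wait for that answer to decide what to save. Any frame with a readable fin or body feature stays, at whatever angle or range. Frames without usable detail go. She grades the image on focus and contrast, then makes a separate fin grade that also includes angle and fin visibility. She checks the scars by eye, because neither grade does that for her.

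When she matches, two examiners must agree, one feature must be conspicuous, and a nondescript fin calls for multiple body marks.

What do we tell her, then? Keep taking the broadside pictures, catalog the best views of both sides at several angles, and run the paired comparison before steering the boat for oblique shots.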